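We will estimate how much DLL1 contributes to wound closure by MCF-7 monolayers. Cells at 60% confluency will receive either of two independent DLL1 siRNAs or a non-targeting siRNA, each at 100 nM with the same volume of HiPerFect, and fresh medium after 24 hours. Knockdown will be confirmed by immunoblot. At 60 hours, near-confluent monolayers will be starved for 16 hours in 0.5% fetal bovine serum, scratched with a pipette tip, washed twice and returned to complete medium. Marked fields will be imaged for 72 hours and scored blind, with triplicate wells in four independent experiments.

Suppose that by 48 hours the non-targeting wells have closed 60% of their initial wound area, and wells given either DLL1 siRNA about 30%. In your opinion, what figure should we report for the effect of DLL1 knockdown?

Let's start with what our baseline has been through. HiPerFect and 100 nM siRNA could stress cells and slow closure regardless of sequence. But the non-targeting wells received the same reagent and dose, so that burden sits on both sides of our comparison. Untreated cells might close more than 60%, but comparing against them would mix transfection effects with DLL1 loss. For shared stress to distort our answer, it would have to change substantially how much the cells depend on DLL1. With the transfection medium removed 52 hours before scratching, and controls closing well, we have little reason to expect that.

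Could the slowing be a sequence-specific off-target effect? That is possible at 100 nM, but two independent sequences would have to produce about the same deficit by accident. Their agreement, with knockdown confirmed by immunoblot, makes DLL1 loss much the likelier cause.

We should also consider what closure measures. Over 48 hours in complete medium, cells both move and divide. That would matter if we claimed a pure migration effect, but our question is about wound closure, which includes both.

So we calculate (60 − 30)/60 and report that DLL1 knockdown reduced wound closure at 48 hours by about 50% relative to non-targeting siRNA, an absolute difference of 30 percentage points. We give the result for each siRNA, with its confidence interval from the four experiments, and describe it as the effect of the knockdown achieved.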